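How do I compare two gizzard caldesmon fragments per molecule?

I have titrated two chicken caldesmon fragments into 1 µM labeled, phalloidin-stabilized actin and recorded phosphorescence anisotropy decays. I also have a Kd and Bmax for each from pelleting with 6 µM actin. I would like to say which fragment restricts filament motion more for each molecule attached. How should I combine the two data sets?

Kd and Bmax from pelleting are apparent constants, and they may not carry over to another actin concentration. One fragment can follow the prediction while its relative binds much less, so you need another measurement on both.

Repeat the cosedimentation at 1 µM actin with the label, phalloidin, buffer and temperature used for the decays, covering your entire titration. A 240 µl sample holds as much actin as 40 µl at 6 µM. Calculate v, the moles of fragment bound per mole of actin protomer, from these pellets alone, then compare the fragments' effects at equal v.

If your old constants overstate v twofold, that fragment will look half as effective as it is. You still need to account for ligand depletion, but doing so cannot cure this, since neglecting depletion underpredicts binding in dilute actin.

Evidence for this failure is thin and its cause is unknown, so don't simply halve your numbers. Overlay the predicted and measured curves, and trust the old constants only for the fragment and range where they agree.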